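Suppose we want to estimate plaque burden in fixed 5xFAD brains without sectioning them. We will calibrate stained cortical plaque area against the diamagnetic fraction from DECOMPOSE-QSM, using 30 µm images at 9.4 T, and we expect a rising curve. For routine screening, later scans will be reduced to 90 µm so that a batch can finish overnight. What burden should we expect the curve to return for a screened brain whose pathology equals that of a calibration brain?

Expect an underestimate.

Tissue sources perturb the magnetic field, and the scanner records their combined signal in k-space. The extent of k-space retained sets the voxel width. Unwrapping, background removal, inversion and decomposition then turn those voxels into a paramagnetic estimate P and a diamagnetic magnitude D. The fraction is

f = D/(D + P) = 1/(1 + P/D).

If larger voxels shrank both components by one factor, it would cancel and the curve would transfer. In this tissue, however, downsampling and reprocessing raises regional P and lowers D. Plaque dilution is one possible reason, and the response of the processing is another. Either way, P/D rises, f falls, and a rising calibration curve returns too little plaque.

It follows that calibration and screening need the same voxel size and pipeline. Since 30/90 = 1/3, keep the central third of each calibration scan's k-space along each axis at a fixed field of view. Rerun all four stages, which averaging finished maps would skip. Compare P and D in identical regions, avoiding vessels and artifacts, to measure the shift. Then fit the screening curve to the 90 µm values.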